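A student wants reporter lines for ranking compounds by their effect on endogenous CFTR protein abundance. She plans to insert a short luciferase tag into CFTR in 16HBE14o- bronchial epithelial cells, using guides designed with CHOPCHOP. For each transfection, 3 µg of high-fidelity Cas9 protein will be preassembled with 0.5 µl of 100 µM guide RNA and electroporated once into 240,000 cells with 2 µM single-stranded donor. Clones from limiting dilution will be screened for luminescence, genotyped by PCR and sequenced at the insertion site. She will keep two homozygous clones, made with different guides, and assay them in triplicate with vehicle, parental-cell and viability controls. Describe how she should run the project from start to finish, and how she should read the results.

Your student's light signal will depend on the amount of tag, the number of cells and how well the luciferase works. Parental cells show what no tagged CFTR looks like, and viability controls expose cell loss. A compound that inhibits luciferase could mimic lower abundance, but adding hits to untreated reporter lysate just before reading will reveal that.

Off-target cutting could also alter a clone. To spoil the ranking, though, a mutation would have to change CFTR's response to compounds, and do so similarly in clones made with different guides. With selected guides and one brief exposure to high-fidelity Cas9, that is very unlikely, so genome-wide sequencing is unnecessary.

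She can proceed as planned. Her mixture contains roughly 19 pmol of Cas9 and 50 pmol of guide, a sensible excess. She should choose cuts near the insertion site, design donors that prevent recutting, then electroporate, allow recovery and dilute to single cells. Luminescent clones should be genotyped with primers outside the donor arms and sequenced to confirm an in-frame tag with no untagged allele. After banking both clones, she can confirm that CFTR knockdown lowers their signal, then run dose series at matched confluence with a lytic readout.

For each clone, she should subtract parental background, account for viable cell number and express results relative to vehicle. Concordant changes at non-toxic doses can be ranked as effects on endogenous CFTR abundance, even if the clones differ in absolute brightness. Leading hits can then be confirmed by immunoblotting parental cells.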